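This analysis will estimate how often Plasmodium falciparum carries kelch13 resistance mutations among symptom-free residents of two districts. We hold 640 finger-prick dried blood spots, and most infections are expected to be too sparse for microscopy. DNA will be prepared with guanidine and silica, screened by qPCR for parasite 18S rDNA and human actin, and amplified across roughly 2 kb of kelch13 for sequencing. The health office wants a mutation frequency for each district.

Parasite and human DNA in a dried spot respond differently to prolonged lysis. A night in guanidine thiocyanate at 65 °C can cut scarce parasite DNA by thirtyfold or more while actin improves. Light infections would then drop out unnoticed, and our frequencies could describe only the heavier ones. We will therefore proceed as follows.

1. Prepare 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Keep the alcohol exact and do not substitute guanidine hydrochloride, since either change can sacrifice parasite detection.
2. Shake spots at 65 °C for two hours. One hour suffices for 18S, but the long kelch13 product benefits from the second.
3. Bind to silica, wash and elute at once. Spots that cannot be finished that day stay dry until morning.
4. Include a blank and a 50 µL spot at 2,000 parasites/mL in every batch. Establish its reference Ct from our own eluates. If it fails, treat that batch's negatives as unresolved and re-extract, whatever actin shows. Repeat batches with a positive blank too.
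5. Before adopting any change, compare it with the short incubation on at least three low-density spots in duplicate reactions. Assuming efficient amplification, relative recovery is about 2^(reference Ct − new Ct), using parasite values. Confirm with kelch13 itself, because short products may not predict long ones.
6. Sequence the 18S-positive samples from valid batches. For each district, divide infections carrying a resistance mutation by infections successfully sequenced, and give a 95% confidence interval. Report amplification failures by 18S Ct, and never count them as wild type. Expect some failures at several hundred parasites/mL.

Support for this procedure comes from cultured parasites in one laboratory, and the mechanism of loss is unknown. We will validate it on known positive field spots before processing the collection.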